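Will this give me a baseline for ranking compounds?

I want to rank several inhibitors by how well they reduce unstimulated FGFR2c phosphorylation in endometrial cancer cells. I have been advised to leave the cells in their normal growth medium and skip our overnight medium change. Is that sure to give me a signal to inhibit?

Yes, in the endometrial line where this is established, monolayers in 10% serum show activation that starvation misses. Starve them and their own FGF2 and basal phosphorylation both sink, leaving little to inhibit, although added FGF2 still works.

Your line needs a pilot, since labs' results disagree and some other cell types maintain FGF loops serum-free. Measure endogenous FGF2 and infigratinib-sensitive phosphorylation in 10% serum and after 16 hours in 0.5%. If both persist, use low serum. If starvation costs you signal, rank your compounds in full serum.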